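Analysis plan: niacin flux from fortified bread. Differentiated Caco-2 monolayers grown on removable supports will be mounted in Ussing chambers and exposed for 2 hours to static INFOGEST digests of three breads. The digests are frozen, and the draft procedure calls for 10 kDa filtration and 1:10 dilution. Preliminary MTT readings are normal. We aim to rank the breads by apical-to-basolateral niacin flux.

Flux reflects absorption only across an intact barrier, and 10 kDa filtrates at 1:10 can sharply reduce resistance despite normal MTT readings. We will therefore use 3 kDa filtrates, which generally preserve the barrier at 1:10. Any use of 1:5 will require testing with each bread.

Normalized resistance (%) will be 100 × (treated after / treated before) / (control after / control before), using medium-only controls. Conditions below 80% of control for resistance or viability will be repeated more dilute. Because findings differ between laboratories, we will pilot this in our chambers first.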